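Turning something down often leaves enough to matter. I've been reading that an enzyme deprived of one cysteine holding its iron-sulfur cluster can work well after reconstitution, probably because surplus reagents refill the site. A real attachment point then looks unnecessary.

Similarly, an uninduced auxin synthesis gene can leak enough to drive plant cells into callus. Adding inducer brings little further gain, so the gene seems useless. In both cases, a function assumed to be gone persists well enough to mislead.

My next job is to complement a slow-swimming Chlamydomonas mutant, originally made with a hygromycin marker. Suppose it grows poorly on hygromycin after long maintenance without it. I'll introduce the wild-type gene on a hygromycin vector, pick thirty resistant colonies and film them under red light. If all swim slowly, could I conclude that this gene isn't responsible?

I'd be assuming that resistance requires my new plasmid. But poor growth suggests that the old marker persists in working, like the leaky auxin gene, and selection would enrich the cells where it works best. My thirty colonies might be unchanged mutants, and I'd dismiss a gene I had never restored.

In Phytophthora sojae, partly silenced nptII gives many such impostors, while complete silencing allows clean reselection on G418 with the old DNA still present. I can only suspect the same here. I'll seek a subclone with no drug growth and no marker transcript, then require empty selection plates from viable, mock-transformed cells, changing markers if that fails. Only colonies confirmed to carry and express the new gene will be filmed.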